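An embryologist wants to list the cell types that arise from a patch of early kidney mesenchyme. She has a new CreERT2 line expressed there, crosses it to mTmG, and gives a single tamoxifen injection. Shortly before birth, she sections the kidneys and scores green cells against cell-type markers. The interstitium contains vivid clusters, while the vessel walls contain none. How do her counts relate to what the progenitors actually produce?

A descendant is counted only if its ancestor recombined the reporter and its fluorescence is detected. For a compartment of N cells, with a fraction f descended from the progenitors:

Expected labeled cells = N × f × p × d.

Here p is the ancestral recombination probability and d is the detection probability. Brightness raises only d. An empty compartment could therefore reflect either zero f or small p.

After a brief pulse, p can differ more than tenfold between Rosa26 reporters. With Wnt2-CreERT2, the dimmer R26R-EYFP labels far more cells than mTmG. That ranking rests on limited evidence and may not transfer, so she should vary the reporter while holding the biology constant.

1. Cross driver heterozygotes to EYFP/mTmG mice, so littermates with either reporter share one tamoxifen exposure.
2. Measure labeled cells divided by live cells by flow cytometry. Divide the EYFP value by the mTmG GFP value. Ancestry cancels, leaving roughly the relative recombination if both signals are detectable. Repeat within several litters, because this ratio varies too much to serve as a correction factor.
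3. If possible, confirm in embryos carrying both reporters, separating GFP from YFP with spectral cytometry or dedicated filters.
4. Raise d in sections with anti-GFP. Use single-reporter tissue, since the antibody recognizes both proteins.
5. Search thick confocal sections for sparse clusters. For each reporter, divide labeled cells bearing each cell-type marker by all labeled cells, and compare these compositions.
6. Verify new fates with independent markers, check driver expression at induction, and exclude leak with tamoxifen-free controls.

She should build her catalog with the more efficient reporter. Because p × d cannot exceed one, a compartment's labeled fraction is a lower bound on f. Until then, she can say only that vessel wall labeling was not detected and a contribution cannot be excluded.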